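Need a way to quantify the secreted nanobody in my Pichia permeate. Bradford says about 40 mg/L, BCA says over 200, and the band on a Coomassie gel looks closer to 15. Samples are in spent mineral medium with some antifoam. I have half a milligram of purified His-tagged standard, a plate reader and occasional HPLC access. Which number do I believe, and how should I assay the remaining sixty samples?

Believe the gel, provisionally, since it alone separates nanobody from everything else. Bradford also counts host proteins, and BCA responds to peptides and reducing compounds in spent medium. Treat 15 mg/L as good to about twofold unless you ran your standard alongside.

For sixty samples, I'd use gel densitometry:

1. Check your standard's concentration by A280, using its calculated extinction coefficient, and freeze aliquots.
2. Run 50, 100, 200, 400 and 800 ng on every reducing 15% or Tris-Tricine gel. Fifteen microlitres of permeate should give about 225 ng.
3. Stain with colloidal Coomassie, image without saturation and read each gel against its own curve. Duplicates need about fourteen 15-well gels and under 30 µg of standard, and should agree within about 20%.
4. Spike two samples with 15 mg/L standard first. If recovery falls outside 80 to 120%, or lanes smear, precipitate samples and standards with TCA/deoxycholate and wash with acetone.

If you need better precision or host bands overlap, use reversed-phase HPLC on a wide-pore C4 or C8 column with a water/acetonitrile gradient and 0.1% TFA, reading at 214 nm. For hundreds of samples, an antigen-capture ELISA with anti-VHH detection is worth developing.

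Also compare permeate with reactor supernatant once, because a membrane fouled by antifoam can hold back product.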